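Imaging fluorescent cargo is meant to show whether yeast can deliver proteins to organelles called peroxisomes. Yet the carrier protein is so plentiful that a transport mutant can look normal until the carrier is made scarce.

Blocking β-catenin production in sea urchin embryos is meant to show which genes need it. Start slightly late, and the protein already made switches on skeleton-forming genes anyway. Both tests are satisfied by a fraction of normal activity.

**Exercise**

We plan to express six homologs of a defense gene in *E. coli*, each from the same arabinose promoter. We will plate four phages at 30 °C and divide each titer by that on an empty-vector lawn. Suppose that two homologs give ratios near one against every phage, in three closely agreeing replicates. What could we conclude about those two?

**Solution**

The score records whether an outcome is reached, regardless of how much was left to spare. Such scores hold steady while the process behind them weakens considerably.

A plaque corresponds to the delivered cargo or activated gene, and phage progeny to the surplus protein. Infections yielding fewer progeny probably still make plaques, so a working homolog could be labelled inactive. Every replicate would share that bias.

We could conclude only "no reduction in plating efficiency". Plating can understate defense, and multiplication in liquid can reveal stronger protection, so measure it for all 24 pairs. Infect matched exponential cultures at 0.001 to 0.01 phage per cell. Sample at about three hours, with the control amplified at least a hundredfold but still rising. Remove cells, titer on a defense-free strain, and compare yields across three biological replicates. Write "no defense detected" only where both assays are negative.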